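A biochemist doing a pull-down assumes that the beads merely hold the bait protein. Yet I read that some inhibitors, called molecular tweezers, stick to the beads themselves. Working compounds then look useless, possibly because too little stays in solution, while one that doesn't stick looks best. My takeaway is that a support can be choosy about what it holds.

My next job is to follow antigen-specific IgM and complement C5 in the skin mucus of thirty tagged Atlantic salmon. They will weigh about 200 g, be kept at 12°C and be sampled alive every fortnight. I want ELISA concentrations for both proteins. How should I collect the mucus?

Repeated sampling favours blotting, which puts dilute molecules against a large surface that may keep some and release others. The absorbent corresponds to the beads, and my proteins to the inhibitors. Whichever stays behind will look scarce, however consistently I work.

Which one stays has to be learned by testing. On limited evidence, medical wipes preserve salmon IgM but lose C5, gauze does the reverse, and cotton loses both, presumably by binding. I'll split scraped mucus from spare fish into 300 µL portions, spin them through filter tubes containing each material or none, and assay both proteins. Each protein gets whichever material comes consistently closest to the no-absorbent control.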